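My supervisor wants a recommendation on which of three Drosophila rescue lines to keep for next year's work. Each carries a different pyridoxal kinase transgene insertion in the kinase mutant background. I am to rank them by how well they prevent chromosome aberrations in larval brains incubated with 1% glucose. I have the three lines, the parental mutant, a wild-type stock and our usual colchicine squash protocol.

The combination of kinase deficiency and added glucose is what catches my attention. Around 40% of the parental mutant's mitotic cells will probably retain spindles in colchicine, and weakly rescued lines might do likewise. My ranking could then rest on unevenly arrested samples.

I will give every line 1.7 mM tyrosine throughout, which should roughly halve that resistance without noticeably shifting breakage. Pyridoxal phosphate would aid arrest too, but by preventing breaks it could make a poor transgene look good.

I will dissolve the tyrosine in warm 0.7% NaCl, cool it and add 10% fetal bovine serum. Brains will spend four hours in 2 mL at 25°C, with or without glucose, receiving 10 µM colchicine at 2.5 hours. After hypotonic treatment and fixation, I will calculate 100 × aberrations / metaphases per brain, seeking 800 metaphases across at least eight brains per group.

Support for tyrosine extends to just one allele. Before recommending a line, I will check spindles by tubulin staining and compare breakage in glucose-treated mutants with and without tyrosine.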